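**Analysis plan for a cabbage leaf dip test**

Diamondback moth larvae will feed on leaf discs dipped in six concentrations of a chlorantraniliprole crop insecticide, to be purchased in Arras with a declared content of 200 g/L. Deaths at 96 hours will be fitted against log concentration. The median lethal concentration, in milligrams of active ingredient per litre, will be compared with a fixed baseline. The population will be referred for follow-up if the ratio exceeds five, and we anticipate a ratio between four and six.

**Basis of concentrations.** We will determine the bottle's content before fitting any model. Assays of crop insecticides and fungicides marketed in France fall between about a quarter under and 40% over the declaration. How close this lot comes remains to be measured. Dipping passes a stock error into the dose just as spraying does. A bottle a quarter short would turn a true ratio of 4.5 into an apparent 6, and the fitted confidence interval would give no warning.

**Measurement.** Three portions of the well-mixed product will be diluted independently and quantified chromatographically against a certified standard. A fourth, spiked with a known amount, will establish recovery. Inadequate recovery or agreement will lead to repair of the sampling or assay, with no dose corrected in the meantime.

**Decision rule.** If the content agrees with 200 g/L within assay uncertainty, nominal concentrations will stand. If not, each will be multiplied by the measured content divided by 200, and both contents will be reported. We will refer the population if the ratio calculated on that basis exceeds five.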